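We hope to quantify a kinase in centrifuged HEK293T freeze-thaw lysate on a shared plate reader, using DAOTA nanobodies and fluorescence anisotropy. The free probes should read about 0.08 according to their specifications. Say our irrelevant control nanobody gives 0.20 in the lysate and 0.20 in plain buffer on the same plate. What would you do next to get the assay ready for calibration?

I would check the optics, plate and probe. Spun HEK293T lysate can raise the background with these probes, and a warm nuclease incubation before centrifugation lowers that excess. The sign of it is a control that reads higher in lysate than in buffer. Yours would be equally high in buffer, which contains no cell material, so treating lysate cannot fix it.

1. Confirm that the filters suit DAOTA and that neither detection channel is saturated.
2. Recalibrate the G factor with a reference dye of known anisotropy at those wavelengths.
3. Read wells containing buffer alone, and subtract their parallel and perpendicular intensities before calculating anisotropy.
4. Try a black, low-binding plate, since probe stuck to the wells tumbles less.
5. Spin a fresh probe aliquot to remove aggregates, and compare it with your working stock, on a second instrument if possible.

Once the buffer value is right, repeat the comparison with lysate. If they still agree and spiked kinase gives its full signal window, calibrate using your spun samples.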